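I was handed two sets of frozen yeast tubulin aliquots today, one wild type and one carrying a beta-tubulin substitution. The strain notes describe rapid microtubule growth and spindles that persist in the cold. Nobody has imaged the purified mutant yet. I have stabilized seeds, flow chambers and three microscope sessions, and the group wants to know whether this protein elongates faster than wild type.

Those strain notes suggest a protein that favors assembly. If I simply load both at the usual concentrations, the mutant might assemble in solution and leave me nothing to measure. Its usable range could lie entirely below wild type's, so finding that range matters most.

I will first confirm where our wild type grows, starting at 0.5, 0.7 and 0.9 µM and adjusting for our buffer. I expect little below 0.5 µM.

Then I will run pure mutant at 0.9, 0.5, 0.3, 0.2 and 0.1 µM. Wherever extensions are measurable, I will collect rates at several nearby concentrations, and I can skip blending altogether.

If the entire series fails, I will combine 0.25, 0.35 and 0.45 µM of each protein and pair these blends with pure wild type at 0.5, 0.7 and 0.9 µM. I also need wild type alone at 0.45 µM. An inert mutant would leave each blend acting like its wild-type half, so growing blends beside a bare control would show that the mutant contributes. The evidence for blending is narrow, which makes my own control essential. If the blends fail too, a smaller mutant fraction is reasonable but untested. I could also pellet a warmed reaction to look for polymer or aggregates, since empty seeds do not reveal the cause.

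The remaining chambers go to independent repeats. For each series I will fit growth rate against total concentration as v = kC − b. I will compare rates at matched totals where I have them, and slopes even if the ranges never meet. Twice the slope would mean twice the apparent on-rate. I will not choose loads from b/k, the apparent critical concentration, because that extrapolation can fall far below anything usable.

Any rates from blends will be labeled that way. The effect need not be proportional to mutant fraction, so one ratio cannot give me the pure protein's kinetics.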